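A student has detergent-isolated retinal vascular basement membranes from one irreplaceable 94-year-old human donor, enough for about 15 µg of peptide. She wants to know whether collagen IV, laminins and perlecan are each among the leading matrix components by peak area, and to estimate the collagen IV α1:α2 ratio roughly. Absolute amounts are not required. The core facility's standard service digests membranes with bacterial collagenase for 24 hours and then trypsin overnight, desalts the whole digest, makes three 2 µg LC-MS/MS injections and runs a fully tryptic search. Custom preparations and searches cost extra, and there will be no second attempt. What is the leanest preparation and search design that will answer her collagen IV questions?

We have about 15 µg and three injections use 6 µg, so even losing half during desalting leaves enough. The real question is what collagenase does to the protein she cares about. It cuts throughout the Gly-X-Y helix, leaving short, often hydroxylated fragments with non-tryptic ends, and a fully tryptic search will miss nearly all of them. That removes roughly 85% of each collagen IV chain from view.

But the C-terminal NC1 domain, about 230 residues per chain, resists collagenase and should yield ordinary tryptic peptides. If collagen IV makes up a third to a half of the membrane protein, NC1 alone is around 5 to 7% of the starting mass, or roughly 100 ng per injection. That is picomoles on an instrument that detects femtomoles. Its summed area will understate collagen IV against laminins and perlecan, and could change their order, but is unlikely to push it out of the leading group, which is all she asks.

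For the ratio, NC1 suits us well. Each chain carries exactly one, and the α1 and α2 sequences differ enough to give several unique peptides apiece. The sulfilimine cross-links affect only a couple of sites. Peptide responses vary, so averaging a handful gives a ratio good to perhaps twofold. A semi-tryptic search with hydroxylation would add helical peptides, but their signals would be split among ragged ends and modification states, with little gain for the ratio.

Could we do better by dropping collagenase? After 94 years of cross-linking and glycation, trypsin alone could leave much of the network insoluble, a worse gamble with a single sample. Collagenase's own peptides will take some instrument time, but should not hide proteins this abundant.

We should use the standard preparation and fully tryptic search, with no custom work. She should estimate α1:α2 from the average areas of chain-unique NC1 peptides, and report collagen IV's total area as an underestimate of its share. I am fairly confident this will answer both questions.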